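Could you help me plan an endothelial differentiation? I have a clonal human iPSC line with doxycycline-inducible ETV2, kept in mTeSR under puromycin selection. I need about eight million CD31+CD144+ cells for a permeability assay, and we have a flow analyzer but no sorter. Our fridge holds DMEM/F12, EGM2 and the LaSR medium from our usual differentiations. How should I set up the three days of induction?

Most people would add doxycycline to LaSR, because it suits endothelial differentiation through mesoderm. With direct ETV2 induction, that can leave only about a third of the cells double-positive. Even mTeSR does better, at roughly four fifths, and plain DMEM/F12 can exceed nine tenths. Adding insulin alone lowers purity, and LaSR's Advanced DMEM/F12 base contains it.

Seed three million single cells on Matrigel at 200,000 cells/cm² in mTeSR with ROCK inhibitor. The next day, switch the nearly confluent layer to plain DMEM/F12 with only 1 µg/mL doxycycline for three days. Cell numbers will fall, but resist adding supplements.

On day 3, replate at about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. By day 5, expect around four endothelial cells per cell seeded, which would cover your assay.

Results differ between labs, so first run small wells of your clone in DMEM/F12 and LaSR, and compare their day 3 purity and cell counts.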